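To measure how red light changes nitric oxide in retinal pigment cells, people move the cultures into clear buffer with a fluorescent probe. I read that the signal rises if pyruvate is supplied, but doesn't respond without fuel, possibly because it depends on respiration. A liquid chosen for one virtue can evidently omit something the response requires.

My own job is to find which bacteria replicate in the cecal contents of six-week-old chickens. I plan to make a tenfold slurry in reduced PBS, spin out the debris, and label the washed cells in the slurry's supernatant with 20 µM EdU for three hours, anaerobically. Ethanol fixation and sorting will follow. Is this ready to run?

I too have picked a liquid for one virtue, realism, without asking whether it feeds the cells, and unfed cells can seem unresponsive. If my supernatant behaves like the fuel-free buffer, I will undercount replicating bacteria. Pyruvate isn't my answer, though, since I have no identified ingredient to replace.

With mouse feces, diluted supernatant alone yields almost no EdU-positive cells, probably because it cannot sustain replication. Half supernatant and half reduced BHI broth labels comparably to broth alone. Chickens may differ, so I need a pilot at 0, 25, 50, 75 and 100% broth. I'll keep the lowest proportion that labels about as well as pure broth, and describe my findings as capacity to replicate in that medium.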